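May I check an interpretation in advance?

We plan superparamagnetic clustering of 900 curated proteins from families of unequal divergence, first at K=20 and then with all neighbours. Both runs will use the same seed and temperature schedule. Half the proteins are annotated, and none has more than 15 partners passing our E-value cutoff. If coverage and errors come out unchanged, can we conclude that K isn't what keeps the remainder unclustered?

Opening up a neighbour limit for a whole dataset usually calls for care, since existing groups acquire links that probably muddy their boundaries. Previously clustered proteins can then produce most of the new errors, even as newcomers land correctly, and totals conceal who changed.

But that takes additional edges. With at most 15 eligible partners each, your proteins already have every possible link at K=20, so the two graphs are identical. Your conclusion would be right: the neighbour limit excludes nothing. Use the ordinary single run at K=20, with no need for staging or freezing.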